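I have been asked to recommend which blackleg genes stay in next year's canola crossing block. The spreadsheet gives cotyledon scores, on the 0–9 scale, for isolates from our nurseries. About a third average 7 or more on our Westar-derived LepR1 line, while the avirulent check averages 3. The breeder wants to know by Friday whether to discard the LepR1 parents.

Ordinarily I would count scores above 6 as virulent and drop the gene, but a Westar background can weaken LepR1 enough for avirulent isolates to score that high. The good check cannot reassure me, because the weakening varies by isolate. I will retest the high scorers on a validated Topas LepR1 line beside plain Topas, which must exceed about 8 by day 14. Clear resistance will indicate avirulence, and disease approaching the parent's will indicate virulence. On Friday I will report them as undetermined and ask that the decision wait.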